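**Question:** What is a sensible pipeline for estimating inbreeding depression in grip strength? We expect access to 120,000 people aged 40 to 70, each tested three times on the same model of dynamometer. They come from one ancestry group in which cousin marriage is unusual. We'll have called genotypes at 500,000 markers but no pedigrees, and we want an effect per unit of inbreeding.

**Best answer:** Start with the fact that you must construct your explanatory variable. Random error in an outcome only widens the confidence interval, but random error in an explanatory variable pulls the estimate towards zero, because people who score as extreme are less extreme than they look.

So your inbreeding score matters more than dynamometer scatter. Any loss of strength probably comes mainly from rare recessive alleles. The convenient score, F_UNI, rises whenever someone happens to be homozygous at common SNPs, which says little about those alleles. With few closely related parents, such accidents can outweigh the signal, and you could dismiss a real effect as trivial.

I would use F_ROH, which counts the long homozygous stretches where both copies, rare alleles included, descend from one ancestor. Keep called autosomal SNPs with minor allele frequency of at least 5%, drop SNPs and people with over 3% missingness, and neither prune nor impute. In PLINK, run:

`--homozyg --homozyg-window-snp 50 --homozyg-snp 50 --homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50 --homozyg-window-missing 5 --homozyg-window-het 1`

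Divide each person's summed kilobases by 3,000,000, and regress strength on that fraction, age, sex and at least ten principal components. Published experience is mixed, so get F_UNI from `--ibc` and add it in a second model. If rare alleles are responsible, most of the effect should stay with F_ROH.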